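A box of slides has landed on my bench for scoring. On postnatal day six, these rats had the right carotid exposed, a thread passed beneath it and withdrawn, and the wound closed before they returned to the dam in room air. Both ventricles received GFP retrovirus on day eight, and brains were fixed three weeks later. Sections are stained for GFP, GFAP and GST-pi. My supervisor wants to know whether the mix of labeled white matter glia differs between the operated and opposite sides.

The thread came out without being tied, and the pups breathed room air. These brains had neither ischemia nor hypoxia.

I would expect lopsided labeling if ligation and hypoxia had come two days before the virus. That insult kills many of the dividing progenitors a retrovirus infects, which is probably why the injured side ends up with fewer labeled cells despite its expanding stem cells. A larger percentage can then conceal a smaller number. Here nothing has depleted the progenitors on either side, so I have no reason to budget extra right-sided tissue. An ordinary paired comparison of percentages answers the question.

First, I will have the slides coded so that I cannot tell which side was operated on. I will set exclusion rules for missed injections and torn sections before looking at fates.

Second, I will choose matching levels from front to back, outline the same white matter region in both hemispheres, and sample sections at the same interval.

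Third, I will score every GFP cell in the sampled area, checking marker overlap through the depth of the cell. GFAP-positive cells count as astrocytes and GST-pi-positive cells as oligodendrocytes. Faint and double-negative cells get their own columns because they may be immature.

Fourth, I will divide each category by that hemisphere's labeled total, keeping the raw counts in the table as usual. Totals will vary somewhat with the injections, but I expect no consistent direction.

Fifth, I will calculate the right-minus-left difference in each fraction for every rat and report the mean with its confidence interval. The animal is the unit of replication, and I will check that no single litter drives the answer.

I can read the result directly as a comparison of glial composition, and start scoring with equal sampling on both sides.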